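Just five to seven bases can form a signal that regulates RNA splicing, so a ten-base "neutral" insert can easily contain one. If it suppresses a splice site, candidates that also suppress look ordinary beside it, however closely the replicates agree.

Seven minutes of nature video in a dim room can likewise leave a viewer feeling detached. Researchers who compare a dissociation procedure with that video therefore see only part of its effect. Both baselines have already moved toward the outcome under test.

Exercise

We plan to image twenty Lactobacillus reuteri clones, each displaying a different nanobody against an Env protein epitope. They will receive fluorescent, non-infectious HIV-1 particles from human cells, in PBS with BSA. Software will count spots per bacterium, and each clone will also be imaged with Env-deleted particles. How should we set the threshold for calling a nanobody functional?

Solution

Any threshold inherits the behaviour of its negative control, and an active control raises the bar for every candidate. Env-deleted particles occupy the position of the insert and the video. If they adhere strongly, a cutoff based on them will discard modest but real binders.

In flow assays with L. rhamnosus, Env-deleted particles can stick more than Env-bearing ones, probably because producer-cell glycoproteins bind bacterial lectins. Adding 50 mM methyl-α-D-mannopyranoside during binding removes most of that background while preserving capture. Whether L. reuteri behaves similarly needs testing.

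Before screening, image a known binder and an empty-vector strain with both particles, matched by p24, with and without sugar. Use the sugar throughout if Env-deleted spots decline and capture holds. If they persist, titrate it or try another competitor. Then set the threshold above the variation among independent empty-vector cultures given Env-bearing particles in that buffer.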